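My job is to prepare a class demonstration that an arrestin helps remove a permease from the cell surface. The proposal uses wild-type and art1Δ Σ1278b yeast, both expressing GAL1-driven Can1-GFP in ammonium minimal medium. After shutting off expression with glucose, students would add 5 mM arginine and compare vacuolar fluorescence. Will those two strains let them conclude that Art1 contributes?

This pair would be a poor choice if we were inducing endocytosis with cycloheximide. On ammonium without Can1 substrates, that drug works through Bul1/2, so both strains would respond. On proline, limited evidence suggests that it needs neither Bul1/2 nor Art1. But the students will be adding arginine, and arginine-induced Can1 endocytosis depends mainly on Art1. The ordinary comparison of parent and knockout answers their question.

I will grow both strains at 29 °C with 2–3% galactose and add 3% glucose an hour before treatment. Each group will split its cultures, add arginine to one half, and photograph treated and untreated cells with identical settings.

The wild type should move much of its fluorescence into the vacuole, and art1Δ should move far less. I will tell the class to expect some residual response, since the deletion does not abolish it. I will keep the two-strain design and have them report that Art1 promotes arginine-induced Can1 endocytosis in ammonium-grown cells.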